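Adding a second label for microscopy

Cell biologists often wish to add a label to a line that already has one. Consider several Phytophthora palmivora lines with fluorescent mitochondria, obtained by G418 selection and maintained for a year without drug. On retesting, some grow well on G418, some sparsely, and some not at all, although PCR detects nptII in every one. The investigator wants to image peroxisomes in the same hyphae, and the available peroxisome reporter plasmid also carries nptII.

Discarding every PCR-positive line confuses possession of a gene with its expression. In P. sojae, a completely silenced nptII leaves cells sensitive to G418, and a newly introduced copy makes them resistant again. An incompletely silenced copy allows many untransformed cells to form colonies. Sparse growers are therefore unsuitable, and only the lines that fail to grow are candidates.

This behavior rests on limited evidence and must be verified in another species. The investigator first establishes a G418 concentration that stops wild type while permitting a resistant line to grow (50 μg/ml serves for P. sojae). A recipient must retain its label and meet three conditions. It shows no growth at that concentration. It has no nptII transcript by RT-PCR, with actin and a resistant line as controls. Its protoplasts, given no plasmid, regenerate well without drug but yield no colonies with it.

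Transformation then proceeds at the same concentration, alongside another no-plasmid control. Colonies are purified through single zoospores, genotyped, and checked for expression of both labels. Persistent background calls for a different selectable marker.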